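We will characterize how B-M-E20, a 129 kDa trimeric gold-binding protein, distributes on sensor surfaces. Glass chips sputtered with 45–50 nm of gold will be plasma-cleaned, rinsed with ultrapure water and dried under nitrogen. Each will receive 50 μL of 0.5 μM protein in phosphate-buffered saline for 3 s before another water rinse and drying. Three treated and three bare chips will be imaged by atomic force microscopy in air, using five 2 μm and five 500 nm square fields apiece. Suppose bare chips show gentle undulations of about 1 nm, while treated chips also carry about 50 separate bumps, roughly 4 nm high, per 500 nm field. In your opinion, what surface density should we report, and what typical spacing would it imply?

The obvious reading is that each bump is an adsorbed protein. Fifty in a 0.25 μm² field gives 200 per μm².

Because AFM records only shape, could the bumps instead be gold grains or residue? Gold would have to produce 4 nm features on treated chips alone, yet bare chips with the same film and cleaning undulate by only about 1 nm. Buffer salts are the other candidate, but they are highly soluble and the water rinse precedes drying. The size also fits protein: a compact 129 kDa particle is roughly 7 nm across and would plausibly flatten to 4 nm when dried and probed. Even the brief exposure suffices, since diffusion could deliver roughly a few thousand molecules per μm² in 3 s.

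The protein reading holds. Report about 200 particles per μm² (2 × 10¹⁰ per cm²), with the variation across the three chips. That implies a typical spacing of about 70 nm, taken as the inverse square root of density, or a mean nearest-neighbour distance near 35 nm if placement is random.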